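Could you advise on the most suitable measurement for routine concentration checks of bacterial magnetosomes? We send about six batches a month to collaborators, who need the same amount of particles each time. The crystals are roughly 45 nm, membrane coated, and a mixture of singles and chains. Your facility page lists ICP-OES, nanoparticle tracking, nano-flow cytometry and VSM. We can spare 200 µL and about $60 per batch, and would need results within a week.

I'd use ICP-OES and supply each batch at a fixed iron concentration. Total iron is unaffected by whether the crystals are single, chained or clumped. Nanoparticle tracking and nano-flow cytometry count a chain as one object, so their numbers shift with chain length. ICP-OES usually fits your budget and turnaround, but confirm that the quote includes digestion.

Sampling will probably be your largest error, because magnetosomes settle quickly. Vortex, bath sonicate briefly, and immediately take three 50 µL aliquots, keeping the remainder in reserve. Digest each in 0.5 mL concentrated nitric acid at about 95 °C for two hours, loosely capped in a fume hood, until no dark specks remain. Make up to 10 mL and measure against acid-matched standards, with a digested buffer blank. A stock at 1 mg Fe/mL gives 5 mg/L, comfortably within range.

Check each batch under the microscope for unbroken cells, which can persist through purification and inflate the reading with unreleased crystals and other cellular iron. If you find them, disrupt and purify again before measuring.

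If your collaborators want particle numbers, 1 mg of iron corresponds to about 1.38 mg of magnetite, or roughly 5 to 6 trillion crystals, treating them as 45 nm spheres. A 10% change in diameter shifts that estimate by about 30%, so check size by TEM occasionally and whenever culture conditions change.

VSM is the better choice if they need the same magnetic moment in each shipment, although small liquid samples need careful background subtraction. For cheaper, same-day results, a ferrozine or phenanthroline iron assay on digested samples works well once checked against ICP-OES.

Keep aliquots of one batch as a reference and include one in every run, so you can distinguish measurement drift from real batch differences. Send your resuspension instructions with each shipment, too.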